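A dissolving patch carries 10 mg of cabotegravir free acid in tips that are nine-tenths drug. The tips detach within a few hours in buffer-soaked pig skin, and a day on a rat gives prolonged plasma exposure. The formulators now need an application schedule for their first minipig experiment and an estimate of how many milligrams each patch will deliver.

Choose wear time by testing 24 hours, 48 hours and longer in live minipigs. Only inserted tips that separate form a depot, so depot ≈ load × inserted fraction × S(t), where S(t) is the share separated by removal time t. Discounting rat delivery adjusts insertion alone. Yet these poorly soluble tips may need days in minipigs, probably for lack of water, leaving S(24 hours) near zero. Because evidence is slim, find the shortest tolerated t where tips are absent, residue plateaus and plasma drug outlasts removal. Then multiply 10 mg by bioavailability measured against intravenous dosing.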